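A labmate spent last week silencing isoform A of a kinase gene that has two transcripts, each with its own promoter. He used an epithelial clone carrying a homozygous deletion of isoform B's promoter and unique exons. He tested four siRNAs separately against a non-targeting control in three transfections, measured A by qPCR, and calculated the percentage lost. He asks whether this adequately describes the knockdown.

His calculation is sufficient. In cells expressing several isoforms, an siRNA matching one often pushes the others up or down, usually by less than the target and in a direction that varies with the siRNA. Each isoform then needs its own measurement. This clone, however, has lost the DNA needed to make B, so there is no sibling to move and no ratio to skew. He should go ahead with T = 2^(−ΔΔCt) and report 100 × (1 − T) percent knockdown for each siRNA, with the variation between transfections.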